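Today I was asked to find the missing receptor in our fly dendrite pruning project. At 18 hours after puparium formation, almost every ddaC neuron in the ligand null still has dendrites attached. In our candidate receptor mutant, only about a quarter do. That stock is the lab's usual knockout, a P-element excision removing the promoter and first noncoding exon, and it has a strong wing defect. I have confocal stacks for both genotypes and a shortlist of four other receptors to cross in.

Before I cross anything, I notice that this excision leaves the whole reading frame in place. A little transcription could provide enough receptor to prune most neurons, whatever happens in the wing. Draper Δ5 has this weakness: it retains protein and understates the gene's role in mushroom body pruning. Our receptor might not be missing a partner at all, and enhancing a leaky allele would not tell me.

I will blot early pupal body walls beside wild type, after checking which products our antibody recognizes. These neurons are a tiny part of that tissue, so a blank lane would leave me unsure. I therefore need a coding deletion, checked for protein loss, which will also reveal any nonspecific bands.

Then I will image the deletion, the excision, the ligand null and wild type together, scoring the fraction of neurons affected and the dendrite length remaining. A second neuronal marker and a rescue construct will check the result. The shortlist comes back out only if the deletion is still milder than the ligand null.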